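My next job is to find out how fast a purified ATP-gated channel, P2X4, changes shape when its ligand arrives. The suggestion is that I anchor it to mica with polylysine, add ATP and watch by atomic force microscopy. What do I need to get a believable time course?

I could mistake a working channel for a sluggish one. On polylysine, rat P2X4 can require minutes and heavy ATP doses for movements that otherwise take seconds.

The fast response is visible on uncoated, KCl-treated mica at pH 7.4 with caged ATP, though buffer and delivery may deserve some of the credit. The price is that many particles move. If our channel isn't the rat form, I'll first compare both surfaces with everything else matched. Otherwise, I'll go uncoated, omit calcium, record a baseline and uncage 200 µM caged ATP while scanning, with a UV-only control.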